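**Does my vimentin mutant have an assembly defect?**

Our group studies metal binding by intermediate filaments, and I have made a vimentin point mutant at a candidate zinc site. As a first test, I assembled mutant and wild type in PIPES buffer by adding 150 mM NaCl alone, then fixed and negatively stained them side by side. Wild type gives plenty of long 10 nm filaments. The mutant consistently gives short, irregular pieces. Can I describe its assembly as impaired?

**Best answer:** Yes, report impaired filament formation in NaCl, and keep using negative-stain electron microscopy. Poor-looking grids can mislead when zinc is added to drive assembly, because the resulting large bundles are mostly missing from grids and need to be viewed unwashed on a slide. Your reactions received only NaCl, which produces individual filaments that grids show well, as your wild type confirms. Measure lengths and widths in randomly chosen fields from independent preparations of both proteins, and limit your conclusion to the salt condition you tested.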